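A structure can be present, and in the right place, yet unable to do its work. Detecting it then overstates success.

Nerve terminals release transmitter using three cooperating proteins. Cut one and release stops, but a fluorescence signal reporting association of the other two persists, probably because they still pair. The signal requires less of the machinery than release does.

**Exercise**

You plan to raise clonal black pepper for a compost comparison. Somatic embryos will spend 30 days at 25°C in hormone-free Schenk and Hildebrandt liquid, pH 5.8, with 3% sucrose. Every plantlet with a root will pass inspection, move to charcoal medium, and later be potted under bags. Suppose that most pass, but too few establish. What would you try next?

**Solution**

The inspection records only that an organ exists. A test so undemanding lets defects through, and they surface at a later stage, which gets the blame. Here the root resembles the paired proteins, and supporting a plant in soil resembles release. You could wrongly clear the conversion medium and spend months adjusting the pots.

The neurons suggest looking upstream, but the remedy is particular to pepper: the conversion sugar largely sets root quality, by an unconfirmed mechanism. Sucrose produces weak taproots and roughly half survive, even with charcoal. Glucose produces thick, branched taproots and nearly complete survival in a growth room.

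Replace all sucrose in the conversion liquid with 30 g/L glucose, leaving multiplication unchanged. Refresh it on day 15. Around day 30, pot thick-rooted plantlets directly into equal parts sand and soil, and bag them for 15 days. Reserve charcoal for the poorly rooted ones.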